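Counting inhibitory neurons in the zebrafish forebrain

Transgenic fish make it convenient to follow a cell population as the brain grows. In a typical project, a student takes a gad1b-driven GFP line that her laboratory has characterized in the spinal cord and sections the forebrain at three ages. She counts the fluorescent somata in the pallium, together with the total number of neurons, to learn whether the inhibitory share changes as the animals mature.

A reporter's selectivity must be established afresh in each region. One mouse GAD65-EGFP line is selective for cortical interneurons, yet roughly a third of its labelled basolateral amygdala cells appear excitatory. That tentative figure predicts nothing about fish, so the student needs her own. In several animals per age, she should probe for vesicular glutamate transporter and gad transcripts, then divide glutamatergic green cells by green cells examined. Without the excitatory probe, wrongly labelled cells resemble staining failures. Only gad-positive cells should count as inhibitory, with excitatory and unresolved cells listed separately.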